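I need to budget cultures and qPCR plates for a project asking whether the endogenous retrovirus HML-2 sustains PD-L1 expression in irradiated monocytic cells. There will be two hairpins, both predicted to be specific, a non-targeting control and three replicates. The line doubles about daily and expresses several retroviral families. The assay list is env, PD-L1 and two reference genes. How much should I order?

Before counting wells, I notice that everything the treatment changes will be put down to one target. Linked processes can move together and get mistaken for one. Bafilomycin, meant to stop lysosomal digestion, probably also holds proteins in the Golgi, confusing where they normally go. Here, other retroviral families could help sustain the signaling behind PD-L1. If they fell unnoticed, I'd overcredit HML-2.

HML-2 knockdown can lower distant, unmatched families, perhaps through interferon or NF-κB feedback. That isn't firmly established, so I'll add five expressed families, whatever their sequence. Three constructs, resting and irradiated, in triplicate make 18 cultures. Nine assays, each with duplicate wells and a no-reverse-transcriptase well, make 486 wells. I'll order six 96-well plates, and read the family panel before attributing any PD-L1 change to HML-2 alone.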